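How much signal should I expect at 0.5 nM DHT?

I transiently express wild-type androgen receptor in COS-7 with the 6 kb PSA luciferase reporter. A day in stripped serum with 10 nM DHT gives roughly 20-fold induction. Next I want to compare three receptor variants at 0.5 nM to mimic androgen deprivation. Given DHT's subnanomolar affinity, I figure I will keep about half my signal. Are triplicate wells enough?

Pilot your PSA construct beside a tandem-element reporter (two hormone response elements plus a TATA box) before committing to that dose. You may get essentially no PSA induction at 0.5 nM, and extra replicates would not fix that.

Your estimate assumes that transcription tracks hormone binding, but a promoter can demand far more hormone and turn on much more abruptly. In COS-7, PSA may manage only one- to twofold at 1 nM despite a strong 10 nM response. The tandem construct can already be well induced at 1 nM. Not every lab sees this gap, which is another reason to test it yourself.

Use vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM. If PSA stays flat at low doses while both its 10 nM control and the tandem reporter respond, the promoter is the likely explanation.

In that case, do the deprivation comparison on the tandem reporter, normalized to receptor protein. Confirm interesting variants on PSA at doses where it responds, since a variant's effect occasionally reverses between promoters.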